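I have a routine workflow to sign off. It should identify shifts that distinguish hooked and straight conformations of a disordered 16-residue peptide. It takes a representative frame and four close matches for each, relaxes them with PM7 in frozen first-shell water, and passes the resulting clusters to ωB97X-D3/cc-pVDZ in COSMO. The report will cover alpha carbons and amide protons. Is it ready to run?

Following the coordinates from step to step, I see that temporary scaffolding ends up in the final measurement, and that it is different in every replicate. Something that ought to be averaged thousands of times is being represented by five arbitrary examples. That broadens both groups, and unlike a uniform bias, the broadening is still there when I compare them.

The scaffolding is the water shell. It usefully holds the conformation during relaxation, but in the shielding step it can obscure most of what separates hooked from straight. The jobs would finish normally, the amide shifts would look respectable, and we would underestimate how many nuclei respond.

I'll send it back with a deletion step after PM7, so that DFT sees only peptide and continuum. Lower amide proton shifts are an acceptable price, though I'll mark any amide that swaps a water contact for an internal hydrogen bond, where the error may not cancel. Because the evidence is narrow and other labs' results are inconsistent, a few residues should also run with waters, so we can compare the spreads.

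The report must expand to every nucleus, as atom type doesn't predict sensitivity. I'll add UCBShift-X, SPARTA+ and PPM at the start, since they can discriminate at least as sharply as DFT, and favour nuclei whose states lie over 3.29 pooled standard deviations apart by several methods.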